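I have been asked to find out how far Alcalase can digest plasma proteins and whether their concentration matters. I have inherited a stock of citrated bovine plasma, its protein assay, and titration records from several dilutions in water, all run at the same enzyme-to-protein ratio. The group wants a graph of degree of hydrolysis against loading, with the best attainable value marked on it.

I must dialyse the plasma before making any dilutions. Its small solutes can suppress measured hydrolysis by about a third even at 5 g/L, so my weakest mixture cannot mark the ceiling. I will use a 14 kDa membrane and cold distilled water, changing the bath until it stays near 1 µS/cm. Then I will remeasure protein, which dialysis shifts, and set loadings and enzyme doses accordingly. Since support for this is narrow, I will check my own stock by running untreated plasma alongside at both ends of the range.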